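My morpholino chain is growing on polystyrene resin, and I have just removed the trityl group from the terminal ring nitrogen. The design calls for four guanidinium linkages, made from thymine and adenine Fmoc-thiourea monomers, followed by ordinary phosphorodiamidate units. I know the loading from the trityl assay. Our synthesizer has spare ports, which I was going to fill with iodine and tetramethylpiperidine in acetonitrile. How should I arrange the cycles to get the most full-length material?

Replace the tetramethylpiperidine with plenty of N-ethylmorpholine. Your chain ends in a secondary amine, and tetramethylpiperidine, hindered as it is, competes with it for the carbodiimide that iodine generates. Activated monomer then drains away as a base adduct. N-ethylmorpholine, being tertiary, gives no stable adduct, and a generous excess improves coupling without stripping Fmoc.

Do these four couplings by hand in a fritted vessel, since precipitated sulfur can plug the instrument's lines. Work in dry dichloromethane, which swells polystyrene far better than acetonitrile does.

To the swollen resin, add iodine, then N-ethylmorpholine, and finally the thiourea. Relative to thiourea, try 1.2 equivalents of iodine and 10–20 of base. Agitate at room temperature and wash thoroughly. These amounts are provisional, so cleave a few beads and confirm extension by mass before deblocking for the next cycle.

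After the fourth linkage, move the resin to the synthesizer for the phosphorodiamidate units. Run a pilot first if you later want other nucleobases or a longer guanidinium stretch.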